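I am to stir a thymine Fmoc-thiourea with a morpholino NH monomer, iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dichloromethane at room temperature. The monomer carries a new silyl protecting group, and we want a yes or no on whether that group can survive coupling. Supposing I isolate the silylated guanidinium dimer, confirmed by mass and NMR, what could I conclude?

Two amines will be sharing one reactive intermediate. Whatever one user takes from a fixed supply is denied to the other, which makes the intended reaction look poorer than it is. I should expect that here: bulky as it is, TMP captures the carbodiimide in morpholino couplings, and its adducts are the main side products. If I wanted yield, I would use a large excess of N-ethylmorpholine instead.

But the loss can only mislead me if my conclusion rests on an amount, or on finding nothing. TMP cannot counterfeit the dimer. Its adduct weighs thiourea plus 107.16 Da and contains none of my silylated monomer.

So I could conclude that the group can survive coupling. I will run the reaction with TMP as written, isolate the dimer and record its spectra.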